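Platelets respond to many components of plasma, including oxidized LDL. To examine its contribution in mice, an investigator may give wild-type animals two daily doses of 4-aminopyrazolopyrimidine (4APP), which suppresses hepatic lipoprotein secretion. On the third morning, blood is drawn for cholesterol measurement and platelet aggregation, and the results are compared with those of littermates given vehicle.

Before interpreting aggregation, establish that oxidized LDL fell per mL of plasma. Although LDL may halve, oxidation of the remainder can nearly double, leaving the total close to vehicle levels. Cholesterol cannot reveal this.

Preserve plasma with EDTA and antioxidants, blot equal volumes with the oxidized phospholipid antibody E06, and require a decline beyond assay and control variation. The evidence base is narrow, so pilot every regimen. If the total persists, lower oxidation too, using mice deficient in the oxidase Nox2 and comparing drug with vehicle within each genotype.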